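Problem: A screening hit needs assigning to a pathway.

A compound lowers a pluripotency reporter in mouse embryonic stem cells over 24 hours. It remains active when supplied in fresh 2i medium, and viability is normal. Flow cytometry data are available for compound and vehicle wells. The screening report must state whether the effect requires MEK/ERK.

Retest in cells adapted for two passages to serum/LIF with 1 µM PD0325901, omitting CHIR99021. This keeps ERK phosphorylation down. In 2i, CHIR lets it recover from roughly 8 hours after feeding, even in otherwise untreated cells, so dependent responses can survive. Nanog autorepression, for instance, persists in 2i yet is lost with PD alone.

Score 1 − (compound/vehicle) within each medium using background-subtracted medians. Loss under PD alone supports dependence. Because reports differ among laboratories, blot phosphorylated and total ERK across all 24 hours before labelling any hit independent.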